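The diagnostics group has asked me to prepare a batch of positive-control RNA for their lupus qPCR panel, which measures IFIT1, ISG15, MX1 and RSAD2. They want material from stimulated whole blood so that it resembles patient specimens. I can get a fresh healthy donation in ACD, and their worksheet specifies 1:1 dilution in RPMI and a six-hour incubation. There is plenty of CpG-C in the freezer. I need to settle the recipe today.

I'll order R848 for this batch, because the stimulus decides whether the RNA is positive at all. CpG-C is tempting, given the interferon it induces in isolated mononuclear cells (PBMCs). In six-hour ACD blood, though, I should expect that oligonucleotide, like ORN-8L, to give mostly IL-1/NF-κB transcripts. I could use up the donation and leave all four targets near baseline. The small molecules R848 and R837 do induce interferon genes in this matrix, and R848's accompanying inflammation is acceptable here.

This isn't firmly established, and experience differs between labs, so a small trial draw comes first. I'll run medium, R848, IFN-α to confirm responsiveness, and a dilution series of endotoxin-tested CpG-C in both blood and matched PBMCs. I'll calculate the share of panel genes reaching twofold over medium, with a separate tally for IL1B, IL6 and TNF.

Should CpG-C raise the panel only in PBMCs despite good blood controls, the matrix is my likely explanation. I'll scale up only a condition that raises all four targets in blood.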